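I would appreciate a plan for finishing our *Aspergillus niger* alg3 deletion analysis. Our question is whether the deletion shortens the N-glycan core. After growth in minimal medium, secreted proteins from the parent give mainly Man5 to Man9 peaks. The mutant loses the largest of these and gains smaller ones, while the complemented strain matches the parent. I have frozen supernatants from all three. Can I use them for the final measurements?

Yes, use those supernatants. Minimal medium hides a deletion's effect when the parent fails to make the relevant product there, as happens with Och1-dependent glycans in *A. fumigatus*. You are studying core glycans, which your parent plainly makes in these cultures, so a richer broth is unnecessary.

Release and label the glycans from all three strains together, and run them beside Man5GlcNAc2 to Man9GlcNAc2 standards. Compare relative peak areas across independent cultures. Then identify the shifted peaks by mass spectrometry and mannosidase digestion, since migration alone cannot establish composition or linkage.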